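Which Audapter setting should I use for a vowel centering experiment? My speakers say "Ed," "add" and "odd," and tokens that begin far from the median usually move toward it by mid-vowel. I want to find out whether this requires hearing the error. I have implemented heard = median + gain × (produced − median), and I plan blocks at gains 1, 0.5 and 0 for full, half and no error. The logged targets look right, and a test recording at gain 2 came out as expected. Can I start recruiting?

Measure what reaches the headphones first. The shifter relies on imperfect formant estimates and filters, and its errors can dominate when you try to cancel something as small as natural variation. Be prepared for gain 0 to leave roughly half the measured deviation. Magnification can be accurate on the same system, so your gain 2 test does not settle this, and the targets show only what you requested.

1. Record microphone and headphone signals in a pilot, and track both with an independent offline program such as Praat.
2. Average F1 and F2 over matching windows. Use 40–60% of the vowel and, because you study correction, also 5–30%.
3. Convert each formant with c = 1200 × log2(F / baseline median), using offline medians for that speaker, vowel and window.
4. Compute D = sqrt(c1² + c2²) per trial, then R = mean heard D / mean produced D per speaker.
5. Try gain 0 first. For your half condition, raise it only if R is clearly below 0.5. Your no-error condition may be unattainable.
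6. Confirm that gain 1 gives R near 1, and inspect the tracks. Offline measurement error and constant offsets can also inflate R under attenuation.
7. Decide now to exclude failed manipulations, such as attenuation with R of 1 or more, but report R for everyone.

If centering survives gain 0, conclude only that the measured reduction did not detectably change it. To claim that hearing the error is unnecessary, you need negligible heard deviation from early in the vowel.

Also follow production in stages of about 15 trials, since block averages can hide growing distance from the median. Use 95% ellipse areas to separate spread from drift, as evidence that spread increases is only suggestive.

The figure of one half rests on limited mid-vowel evidence from one implementation, and whether that remainder is audible is unknown. Let your own R decide the setting.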